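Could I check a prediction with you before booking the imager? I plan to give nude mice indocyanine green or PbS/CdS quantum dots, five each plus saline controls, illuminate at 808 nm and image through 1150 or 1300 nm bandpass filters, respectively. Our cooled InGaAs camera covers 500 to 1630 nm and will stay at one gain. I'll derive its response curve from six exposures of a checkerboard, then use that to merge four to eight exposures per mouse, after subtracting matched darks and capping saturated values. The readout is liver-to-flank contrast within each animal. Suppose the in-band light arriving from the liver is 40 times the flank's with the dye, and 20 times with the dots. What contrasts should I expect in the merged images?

You should get about 40 with the dye and about 20 with the dots. The merge converts each usable pixel value to relative exposure and divides by exposure time, recovering the incoming light up to a scale factor.

The thing to think through is whether one response curve can serve both 1150 and 1300 nm. Quantum efficiency does vary with wavelength, but that only changes how many electrons a given amount of light produces. The curve's shape comes from charge storage, amplification and digitisation, which treat those electrons alike whichever photons freed them. At a fixed gain, changing bands therefore multiplies the signal by a constant. Liver and flank are seen through the same filter in the same animal, so that constant cancels, as does filter transmission.

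Both bands are well inside your camera's range, the matched darks remove the offset, and the exposure series lets you read the liver from short frames and the flank from longer ones. One checkerboard calibration will do, so go ahead and book.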